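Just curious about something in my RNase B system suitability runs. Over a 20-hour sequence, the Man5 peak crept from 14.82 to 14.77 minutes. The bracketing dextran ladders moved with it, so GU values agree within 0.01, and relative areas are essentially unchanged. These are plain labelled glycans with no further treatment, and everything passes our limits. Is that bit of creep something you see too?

That much creep is entirely normal for an amide HILIC column. It's three seconds, or about 0.3%, over 20 hours, and small changes in mobile phase composition, temperature or the column's water layer easily account for it. The ladder moving with Man5 while GU and relative areas hold steady is just what you want to see, so carry on as you are.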